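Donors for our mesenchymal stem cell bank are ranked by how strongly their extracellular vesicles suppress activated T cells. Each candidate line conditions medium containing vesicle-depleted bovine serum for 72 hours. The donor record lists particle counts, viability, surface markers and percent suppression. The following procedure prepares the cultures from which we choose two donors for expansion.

Rankings require well-fed cells. Serum ultrafiltered at 100 kDa loses growth factors and, even at 10%, can weaken proliferation and immunomodulation without lowering viability.

1. Precipitate serum vesicles instead, sparing far more protein. Add 5 mL sterile 50% w/v polyethylene glycol (PEG) 6000 per 20 mL serum.
2. Chill overnight at 4°C, then sediment them at 1,500 × g for 30 minutes.
3. Culture in 5% sterile-filtered supernatant.
4. Since validation is sparse, verify each donor's growth against untreated serum, and include cell-free and PEG-only suppression controls.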